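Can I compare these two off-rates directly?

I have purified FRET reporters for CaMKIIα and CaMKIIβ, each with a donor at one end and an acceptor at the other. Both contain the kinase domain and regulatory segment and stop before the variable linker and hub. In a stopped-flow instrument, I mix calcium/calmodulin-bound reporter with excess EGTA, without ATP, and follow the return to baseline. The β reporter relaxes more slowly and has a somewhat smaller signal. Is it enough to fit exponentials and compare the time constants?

Yes, ordinary fitting is right for these constructs.

Comparisons between tagged CaMKII isoforms become risky when the sensors are full length. Tags that one isoform tolerates can disturb holoenzyme assembly in another, and because neighbouring subunits phosphorylate each other to prolong activity, the damage can look like faster deactivation. Such sensors need their oligomeric state checked first.

Yours stop before the hub, the domain that builds the holoenzyme, so both are monomers by design. With no ATP, there is no autophosphorylation either. The relaxation you measure does not depend on assembly, and you can go straight to the analysis.

1. Use the same temperature, buffer, and calcium, calmodulin and EGTA concentrations for both reporters. Start with enough calcium/calmodulin to saturate each.

2. Subtract the buffer background and discard the points affected by mixing. A shot against calcium-containing buffer without EGTA gives you the starting level and shows any bleaching.

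3. Average repeated shots from each preparation and fit F(t) = F∞ + A·exp(−t/τ), where F∞ is the final signal, A is the signed amplitude and τ is the time constant. Record for at least five time constants so that the plateau is well defined.

4. Inspect the residuals. Add a second exponential only if they show a reproducible pattern, and then report both components with their fractional amplitudes.

5. Calculate k = 1/τ for each independent preparation, and report the ratio between isoforms with a confidence interval. Repeated shots from one syringe are technical replicates.

The smaller β signal makes its fit noisier, but a scale factor does not change τ. If the difference holds across preparations, report that the β kinase and regulatory fragment resets more slowly than the α fragment after calcium removal. Call k an apparent rate, since it includes calcium release, calmodulin departure and the conformational change.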